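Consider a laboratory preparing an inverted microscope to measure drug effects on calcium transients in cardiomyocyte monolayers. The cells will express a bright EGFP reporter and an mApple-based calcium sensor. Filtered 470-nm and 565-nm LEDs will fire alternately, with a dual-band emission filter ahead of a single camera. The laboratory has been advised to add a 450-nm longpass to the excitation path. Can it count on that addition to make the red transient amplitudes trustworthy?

The longpass is worth fitting, but it is a precaution whose practical benefit has not been established. Confidence in the red frames should come from a green-only control.

The filter's job is to block violet light. The SOLIS-565C, used in widefield imaging, has a secondary peak near 425 nm that can pass a 560/14 excitation filter, and similar LEDs deserve the same care. Violet light excites EGFP, whose emission a dual-band filter admits in every frame. Enough of it would raise the red baseline and make the transients look smaller in ΔF/F. EGFP's weak absorption at 565 nm is therefore insufficient grounds for calling the frames clean.

With the longpass in place and typical settings, expect under one percent of the green fluorescence to appear in the red frames, an estimate based on purified protein. Whether that is small enough depends on how bright the reporter is beside the calcium sensor. The filter does nothing about direct excitation of the red sensor at 470 nm, which puts several percent of its fluorescence into the green frames.

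Set up the microscope as follows.

1. Mount the longpass between the 565-nm LED and the specimen.
2. Prepare an EGFP-only monolayer and a nonexpressing one, matched in dish, medium and density.
3. Image both under each LED at the powers and exposures intended for the assay.
4. Subtract the nonexpressing readings from the EGFP-only readings to obtain S470 and S565.
5. Multiply S565/S470 by the blank-subtracted green brightness of the assay cells, and compare the product with their red signal.

If the product is appreciable, repeat the measurement with and without the longpass. A fall exceeding ordinary transmission loss shows that violet light leaks and the filter must stay. If there is no such fall, check the blank's match and consider direct excitation of EGFP. If the product is negligible, keep those settings and measure the transients from the red frames without unmixing.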